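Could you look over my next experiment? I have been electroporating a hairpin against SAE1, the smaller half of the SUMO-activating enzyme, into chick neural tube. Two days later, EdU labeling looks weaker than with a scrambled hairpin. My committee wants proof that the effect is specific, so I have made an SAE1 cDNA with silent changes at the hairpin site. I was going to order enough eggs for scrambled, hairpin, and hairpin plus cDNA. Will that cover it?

Order more eggs, because you also need a group receiving SAE1 together with its partner UBA2. Your hairpin spares UBA2, but that does not guarantee enough free protein to pair with plasmid-made SAE1. With only three groups, a failed rescue could persuade you to abandon a real phenotype.

1. Express SAE1 in cultured cells with and without UBA2, and compare soluble and total protein. I cannot tell you whether UBA2 is limiting in neural tube, but stabilization by UBA2 would be a warning.
2. Keep your three groups, balancing DNA with empty vector. Add hairpin plus UBA2 and hairpin plus both cDNAs, under the same promoter.
3. Electroporate UBA2 and the pair without knockdown, in case they alter proliferation themselves.
4. Vary the SAE1 dose with UBA2 present, and use the smallest that gives full recovery.
5. Judge EdU labeling against both scrambled and hairpin embryos. If only the pair recovers, that supports specificity. See whether silencing UBA2 mimics the defect, too.

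Once rescue works, swapping in catalytically inactive UBA2 will tell you whether enzyme activity is required.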